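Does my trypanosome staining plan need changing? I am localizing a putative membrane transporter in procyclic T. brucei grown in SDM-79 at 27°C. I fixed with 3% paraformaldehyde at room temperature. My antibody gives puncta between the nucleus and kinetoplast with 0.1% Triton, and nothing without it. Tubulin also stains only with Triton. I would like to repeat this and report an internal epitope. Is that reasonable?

Yes, keep your protocol. Fixation temperature becomes a particular worry in bloodstream forms, where warm formaldehyde can hide proteins beneath the VSG coat, apparently by cross-linking it. Those cells need chilling and washing before fixation at 0°C. Yours are procyclic and have no VSG coat, so that reason for fixing cold does not apply.

For the repeat, proceed in the ordinary way.

1. Harvest a healthy, growing culture by gentle centrifugation and wash in PBS to remove serum.
2. Resuspend in PBS, add an equal volume of 6% paraformaldehyde, and fix for about 10 minutes at room temperature.
3. Wash twice and let the cells adhere to poly-lysine slides.
4. Treat half the wells with 0.1% Triton for 5 to 10 minutes, leave the others in PBS, and rinse them all.
5. Block with 5% BSA for an hour. Apply your primary antibody at its established dilution, wash, and apply the fluorescent secondary.
6. Wash again, counterstain DNA with DAPI, mount, and photograph both sets with the same settings.

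Keep tubulin in the experiment. Its absence from untreated wells shows that the membranes still exclude antibodies, and its appearance after Triton shows that permeabilization worked. Add a well without primary antibody to assess background. If you have a knockout or RNAi line, check that the puncta disappear or fade, since a need for detergent does not establish antibody specificity.

If the pattern holds, report that the staining is consistent with an internal epitope. Puncta between the nucleus and kinetoplast would fit an endosomal or other trafficking compartment, although you would need to co-stain with a marker before naming one. Your conclusion concerns the epitope this antibody recognizes, so it does not establish the topology of the whole transporter.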